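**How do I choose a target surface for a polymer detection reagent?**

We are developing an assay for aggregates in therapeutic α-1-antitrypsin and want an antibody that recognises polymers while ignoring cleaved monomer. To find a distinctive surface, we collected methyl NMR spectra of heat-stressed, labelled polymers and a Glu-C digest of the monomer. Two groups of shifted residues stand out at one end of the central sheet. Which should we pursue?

**Best answer**

Hold off on both until you have changed the control. Your digest breaks the P5–P4 bond, giving sheet A a new strand that stops four residues early. Methyls around its base respond with shifts reaching roughly 0.3 ppm. You could therefore select antibodies against a surface that polymers share with normally cleaved antitrypsin.

Prepare monomer cut at P1–P1′ using bovine chymotrypsin. Test a small portion first, allowing 1.5 moles of antitrypsin per mole of enzyme and an overnight incubation at 37 °C. Block the protease with an inhibitor cocktail, then elute from an anion exchanger with 0–1 M NaCl in 20 mM Tris, pH 8.0. Keep cleaved fractions that show neither intact protein nor complex on SDS-PAGE. Recovery will be poor because so much forms covalent complex, but you only need one spectrum.

Measure it under the polymer's conditions and recalculate each shift as √[ΔδH² + (ΔδC/4)²]. Drop any candidate whose shift goes away. You may lose them all, since small heat-induced polymers closely resemble this form. Larger aggregates are less well characterised, so check size fractions separately where signals permit.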